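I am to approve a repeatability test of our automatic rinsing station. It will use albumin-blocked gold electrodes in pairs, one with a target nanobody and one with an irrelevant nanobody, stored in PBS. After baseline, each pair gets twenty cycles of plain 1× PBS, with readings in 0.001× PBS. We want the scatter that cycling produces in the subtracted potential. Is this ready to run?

Any subtracted result makes me ask whether the reference could move by itself, since its movement would pass for the sensor's. Bat ecologists miss torpor that way, when their supposedly warm preflight temperature is actually cold.

With nanobody controls, the known trouble is a rise in potential after passing contact with protein, despite blocking. Subtraction makes that look like signal, hence the overnight lysozyme soak before protein assays.

But that shift needs a protein exposure, and after baseline these electrodes meet only salts and water. Whatever variation the buffer cycles produce is what I want to measure. I'll keep the PBS storage and approve the run as written.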